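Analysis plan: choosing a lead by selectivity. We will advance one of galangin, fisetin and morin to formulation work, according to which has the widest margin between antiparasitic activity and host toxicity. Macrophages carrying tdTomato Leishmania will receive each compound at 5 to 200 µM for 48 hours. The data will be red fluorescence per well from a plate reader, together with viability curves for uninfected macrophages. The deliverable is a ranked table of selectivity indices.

The customary analysis would divide each CC50 by an IC50 fitted to fluorescence, but these compounds leave that denominator unmeasurable. At tens of micromolar, all three raise the background and hide the dose response, even with a red reporter. An active candidate could therefore be ranked last. We will not rely on washing or blank subtraction, which, on limited evidence, leave the background in place.

The ranking will be built from microscopy:

1. Run each dose series on chamber slides alongside untreated infected controls.
2. Stain with Diff-Quik and count amastigotes in 200–500 macrophages per culture.
3. Multiply the percentage of infected cells by amastigotes per infected cell to obtain the infection index.
4. Calculate inhibition as 100 × (1 − treated index/control index), and estimate IC50 by nonlinear regression.
5. Divide the 48-hour CC50 by that IC50.

Narrow margins are expected, since galangin damages macrophages near its IC50 and fisetin damages them before halving infection. Any compound that never reaches half inhibition will be listed with an IC50 above the top dose. Only count-based selectivity will decide which candidate, if any, advances.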